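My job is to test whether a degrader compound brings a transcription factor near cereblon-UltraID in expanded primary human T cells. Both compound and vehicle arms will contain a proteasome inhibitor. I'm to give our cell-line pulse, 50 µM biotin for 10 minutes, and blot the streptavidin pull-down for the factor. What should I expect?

Destruction of the factor before I can see it is the obvious fear, but the proteasome inhibitor covers that.

What bothers me is a yes-or-no test calibrated on a stronger performer, since modest activity can then score as none. A weakened bacterial CRISPR defence can look dead against phage while still rejecting plasmids.

My weak performers are the T cells, where this pulse can label nothing detectably, possibly through competition for biotin. I may well see two empty lanes and wrongly decide that the compound recruits nothing.

UltraID in these cells can need much more biotin, and hours. The general starting point is 500 µM for 16 hours, but to catch early recruitment I'll try 500 µM for about 2 hours, in normal biotin-containing medium. Before comparing arms, I'll require labeling clearly above a no-added-biotin lane and enrichment of cereblon's known partner DDB1 over a GFP-UltraID control.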